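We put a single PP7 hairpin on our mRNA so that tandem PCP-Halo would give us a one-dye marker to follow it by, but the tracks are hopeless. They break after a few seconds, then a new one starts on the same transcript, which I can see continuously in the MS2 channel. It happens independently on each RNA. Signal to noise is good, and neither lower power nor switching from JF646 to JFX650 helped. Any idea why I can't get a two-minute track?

Most likely the PCP is falling off and being replaced. Despite its nanomolar affinity in vitro, tandem PCP can stay on a good hairpin for only a few seconds in cells, so a two-minute track from one molecule is unrealistic. Each departure ends your track and the next arrival starts another. Arrays hide this exchange because many proteins are bound at once. Bleaching should have improved with lower power or JFX650, and the continuous MS2 signal argues against the RNA leaving focus.

The simplest fix is to track in the MS2 channel and read Halo intensity at those positions. If you need a marker independent of MS2, these are the options:

- Use a small PP7 array. Start with six to twelve hairpins and saturating labelling, so the spot survives individual departures, though it will no longer be one dye. Keep it well into the 3' UTR, since ribosomes displace PCP from the 5' UTR or coding region.

- If it must be exactly one dye, attach it covalently to in vitro transcribed RNA and microinject or electroporate that. You lose the transcript's nuclear history, and two minutes will need low power and spaced frames.

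Stay times may vary with the construct and cell line, so to confirm, plot raw Halo intensity along a few MS2 tracks, imaged about every 0.3 seconds to resolve the visits. If the signal persists through the breaks, the tracker is at fault, and you need a larger linking distance and gap closing of two or three frames. If it drops to background, label with a mixture of two Halo colours distinct from your MS2 marker. Colour switching on one RNA demonstrates exchange, whereas a blinking dye always returns in the same colour.

Brief, repeated visits don't by themselves suggest a faulty construct. If binding is also rare, sequence the hairpin and protein, confirm that you have the high-affinity hairpin, and check that the flanking RNA isn't predicted to pair with it.

Expressing more PCP will shorten the gaps but won't lengthen each stay, and it raises background. I'd also avoid bridging long gaps, which joins different molecules into one apparent track.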